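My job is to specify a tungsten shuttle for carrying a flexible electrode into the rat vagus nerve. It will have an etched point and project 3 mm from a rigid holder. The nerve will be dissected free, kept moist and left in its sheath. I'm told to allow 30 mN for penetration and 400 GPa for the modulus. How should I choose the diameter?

The holder secures one end, but the other rests on something round and movable. Any compressed rod loses much of its capacity if its end can escape sideways. That is probably why pointed shanks buckle on spinal ganglia despite severalfold margins calculated for a pinned tip. I suspect a loose vagus will behave similarly, in which case the customary K = 0.7 would have me ordering wire that is too thin.

I'll take fixed-free, K = 2, as my baseline, which needs about eight times the bending stiffness. Setting π²EI/(KL)² to 30 mN, with I = πd⁴/64, gives a diameter of 49 µm, against 29 µm for pinning. I'll measure penetration force at the larger diameter with a short, stiff length, recalculate, and only then add a margin. Finally, I'll record force and video on fresh nerve, where every attempt should show an abrupt force drop without bowing.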